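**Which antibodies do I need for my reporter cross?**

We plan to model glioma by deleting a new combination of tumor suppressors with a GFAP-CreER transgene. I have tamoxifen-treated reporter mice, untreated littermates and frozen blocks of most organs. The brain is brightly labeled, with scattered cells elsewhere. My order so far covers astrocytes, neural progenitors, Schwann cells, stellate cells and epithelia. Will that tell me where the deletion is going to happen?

**Best answer**

A cell lights up if it had enough active Cre to recombine the reporter, whether or not its lineage normally expresses GFAP. Your antibodies then name only the cells you expected. GFAP-CreER can also hit a few skin endothelial cells, which your panel would leave unidentified.

Those few matter. Losing Pten and Trp53 may leave skin vessels looking normal, yet also losing Ptpn12 can give angiosarcoma in nearly every mouse.

Add CD31 for every tissue, starting with head, limb and perianal skin, and include the mediastinum. Locate vessels in the CD31 channel first, then inspect each for reporter, even in blocks that look blank. Confocal stacks with nuclear ERG separate endothelium from neighboring glia and pericytes, while PROX1 identifies lymphatics.

Report the labeled fraction of endothelial cells per site, beside your untreated controls. Zero among N cells gives a 95% upper bound near 3/N, so excluding 0.1% takes about 3,000 cells, spread across sections and mice.

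The evidence rests on one line, so measure yours. If vessels are labeled, watch your cohort for dark skin lesions.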